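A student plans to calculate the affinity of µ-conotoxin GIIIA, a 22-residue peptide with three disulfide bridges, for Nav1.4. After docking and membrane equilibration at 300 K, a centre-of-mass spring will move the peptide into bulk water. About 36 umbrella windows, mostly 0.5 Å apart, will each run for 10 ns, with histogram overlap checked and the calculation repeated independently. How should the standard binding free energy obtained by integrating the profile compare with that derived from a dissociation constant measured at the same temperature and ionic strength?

Umbrella sampling holds the peptide at a series of positions along an exit path and lets its other motions equilibrate at each one. Removing the biases and combining the overlapping histograms gives a potential of mean force. Integrating its Boltzmann factor over the bound well, with the appropriate cross-sectional area for sideways motion, gives a binding constant. The standard free energy then follows by referring this to 1 M, or one molecule per 1,661 Å³. The experimental counterpart is RT ln(Kd/1 M).

Because free energy is a state function, the two should match if the windows sample the true bound and free states. One way this can fail is for pulling to distort a peptide into a shape that does not relax within the simulation, leaving strain energy in the bulk end of the profile and overstating the affinity. That requires a slow, lasting conformational change. GIIIA, however, has three disulfides bracing only 22 residues, and it binds in the channel's outer vestibule, from which it can leave without squeezing through a constriction. The centre-of-mass spring also spreads the force over the molecule. Its flexible side chains can largely relax within the 10 ns windows, so persistent deformation is unlikely to matter here.

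The windows span roughly 18 Å or a little more, a reasonable distance for breaking the contacts and approaching a bulk plateau. The overlap check and independent repeat address the continuity and reproducibility of the profile.

The calculated standard binding free energy should therefore agree reasonably with the measured one, to roughly 1–2 kcal/mol given a correct docked pose, with the remaining difference reflecting force field and sampling error. For scale, a Kd of 20 nM corresponds to about −10.6 kcal/mol at 300 K, and each 1.4 kcal/mol represents a tenfold change in affinity.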